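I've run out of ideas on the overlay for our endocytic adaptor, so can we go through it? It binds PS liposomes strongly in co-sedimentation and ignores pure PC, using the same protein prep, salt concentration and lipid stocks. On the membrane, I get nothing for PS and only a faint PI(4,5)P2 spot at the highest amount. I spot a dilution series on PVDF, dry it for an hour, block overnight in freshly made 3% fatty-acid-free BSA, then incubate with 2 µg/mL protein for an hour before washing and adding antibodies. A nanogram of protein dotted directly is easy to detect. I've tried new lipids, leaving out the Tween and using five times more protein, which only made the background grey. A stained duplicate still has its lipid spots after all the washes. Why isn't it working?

The overnight block is my first suspect. Blocking first can weaken phosphoinositide spots and erase PS, possibly because BSA covers the head groups before your protein arrives. Put the dried PVDF straight into fresh 3% BSA in PBS with 0.1% Tween 20, already containing 2 µg/mL adaptor. Rock for 1.5 hours, then wash and detect as usual. It may not rescue every protein, so image it beside a pre-blocked strip probed equally long, with PC and solvent spots on both.

If PS stays blank, your adaptor probably needs a bilayer. Dried spots lack the packing and curvature that support hydrophobic insertion, and weak electrostatic contacts wash off. I'd then continue with liposomes.

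1. Compare PC alone, 20% PS, 5% PI(4,5)P2 and both together in PC, using about 1 µM protein and 0.5 mM lipid. The faint spot could reflect real PI(4,5)P2 binding.
2. Titrate total lipid to compare affinities, including a charge-matched PS sample to distinguish specificity from electrostatics.
3. Test curvature with liposomes extruded through 50 and 400 nm filters, using flotation because small vesicles pellet poorly.

Pre-spin the protein and include a lipid-free control. Reproducible liposome binding is the stronger evidence and needs no confirming overlay.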